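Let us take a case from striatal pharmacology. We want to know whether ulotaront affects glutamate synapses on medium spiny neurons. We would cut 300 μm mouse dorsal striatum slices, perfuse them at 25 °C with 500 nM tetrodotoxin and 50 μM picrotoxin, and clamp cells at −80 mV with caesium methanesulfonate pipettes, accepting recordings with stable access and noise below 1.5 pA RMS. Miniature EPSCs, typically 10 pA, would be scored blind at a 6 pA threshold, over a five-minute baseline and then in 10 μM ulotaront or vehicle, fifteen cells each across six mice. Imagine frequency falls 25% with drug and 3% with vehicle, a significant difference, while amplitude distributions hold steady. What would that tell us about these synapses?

With events this small, it is worth asking whether you are really counting glutamate currents. Your threshold is more than four times the RMS noise, so noise excursions with a synaptic shape should be rare. Picrotoxin at 50 μM suppresses most GABA-A current, and fast inward events at −80 mV should be overwhelmingly AMPA-mediated. Contaminants would have to make up over a fifth of the count and vanish selectively with drug to explain your result, which is unlikely.

A postsynaptic reduction could also push events below threshold and mimic a frequency change. However, losing that many when typical events are 10 pA should visibly shift the remaining amplitudes, including the larger ones, and your distributions hold steady. The vehicle group, meanwhile, puts rundown and solvent effects at only about 3%.

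You could conclude that ulotaront lowers miniature EPSC frequency by about 22 percentage points beyond vehicle, most likely by reducing action-potential-independent glutamate release, with no detectable change in the postsynaptic response to each vesicle. This does not yet identify the receptor or the inputs involved, or show that evoked release also falls.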